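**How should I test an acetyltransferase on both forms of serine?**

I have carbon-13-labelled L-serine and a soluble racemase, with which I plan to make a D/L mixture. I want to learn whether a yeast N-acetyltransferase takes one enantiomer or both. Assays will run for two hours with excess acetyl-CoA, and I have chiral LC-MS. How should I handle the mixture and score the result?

**Best answer**

Look closely at the handover, where your first enzyme has to stop contributing. A nominally disabled catalyst can retain a small share of its activity, and if you began with plenty, that share is substantial. Light-controlled RNA editors, for instance, can work in darkness, because their abundant editing enzyme stays active without being recruited.

For you, leftover racemase would refill whichever enantiomer was being acetylated. Both would dwindle, and a strictly selective enzyme would look indiscriminate.

Don't take a spin filter on trust. Ultrafiltration seems able to leave enough sugar-nucleotide epimerase to drain non-substrates in this way. For your racemase that is only a suspicion, but you can settle it. After removing the enzyme, spike a portion with fresh L-serine and see whether the excess drifts towards a 50:50 mixture over two hours. If so, try another removal method and repeat the test.

Score the assay by the products formed in material that passes, sampling early as well as late. N-acetylation preserves the stereocentre, so resolve the two N-acetylserines. Two falling substrates with one rising product would point to interconversion. Finally, test L-serine that has never met the racemase.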